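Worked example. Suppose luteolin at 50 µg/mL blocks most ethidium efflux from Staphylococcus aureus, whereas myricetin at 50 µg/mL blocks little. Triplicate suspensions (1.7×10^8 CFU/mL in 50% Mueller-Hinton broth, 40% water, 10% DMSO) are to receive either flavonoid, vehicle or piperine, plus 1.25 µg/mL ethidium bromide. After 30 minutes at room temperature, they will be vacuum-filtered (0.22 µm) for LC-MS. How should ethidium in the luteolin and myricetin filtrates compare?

We are measuring ethidium left outside the cells, so blocking efflux should lower the signal. Can the cells hold enough for us to notice? At 1.25 µg/mL, we have about 3 µM ethidium, or roughly ten million molecules per CFU. The cells occupy only around 0.01–0.02% of the volume, but membrane potential concentrates this cation, and their DNA and RNA offer roughly millions to ten million binding sites each. Capacity and supply are comparable, and 30 minutes allows appreciable uptake.

Could toxicity imitate inhibition? Slowed growth hardly matters, because we expect less than one doubling at room temperature. We would need widespread membrane damage or energy loss within half an hour, which is unlikely for these weakly antibacterial flavonoids at this dose. The DMSO is shared by all samples, and we have already supposed that myricetin leaves efflux largely working.

The flavonoids could quench fluorescence, but LC-MS does not depend on that, and chromatography should separate them from ethidium.

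We therefore expect clearly less ethidium in the luteolin filtrate than in the myricetin filtrate. Myricetin should lie near the vehicle, while luteolin should shift downwards, in the same direction as piperine, without removing all the dye.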